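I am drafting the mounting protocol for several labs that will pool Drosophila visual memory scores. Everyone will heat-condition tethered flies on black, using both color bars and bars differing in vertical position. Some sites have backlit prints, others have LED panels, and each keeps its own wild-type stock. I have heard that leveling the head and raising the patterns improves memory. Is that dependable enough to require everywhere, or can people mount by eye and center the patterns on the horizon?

Require level heads everywhere, and have each site verify its pattern height.

With horizon-centered color bars on black, a site can score almost no memory in perfectly capable flies. Its controls can look healthy, because spontaneous discrimination is not noticeably tied to height, and flies trained on low color bars still avoid the heat. Mounting by eye adds another risk. At least some of the effect comes from where the pattern meets the eye, and a head pitched up 20° impairs memory for correctly placed color bars. Mounting habits could therefore pass for differences between stocks.

Raising the patterns works in young females of one wild-type strain viewing backlit prints, though even there the best angles are round figures. Your other stocks and LED panels may peak elsewhere. I would write the protocol this way.

1. Hold the clamp under a scaled eyepiece in the orientation it will have in the simulator. Set the head to 0° pitch.
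2. Specify pattern positions in degrees from the eye's equator, so that they mean the same thing in arenas of different sizes.
3. Start with color bars 40° wide and 20° high, centered at +20°. For the vertical-position task, start with the bars averaging +10°.
4. For each stock, display and task, interleave a group at the raised position with a group at 0°. Use identical patterns and level heads in both.
5. Compare preferences with the heat off. Do not accept avoidance during training as evidence of memory.
6. If neither group remembers, test −20°, −10°, 0°, +10°, +20° and +30°, with different flies at each.
7. Confirm the selected height in a new cohort, and report it with the data.

State that these settings are for black backgrounds, as the benefit of raising vertical-position bars is absent on white. Make head leveling mandatory now, and admit each site's scores to the pool once it has passed step 7.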